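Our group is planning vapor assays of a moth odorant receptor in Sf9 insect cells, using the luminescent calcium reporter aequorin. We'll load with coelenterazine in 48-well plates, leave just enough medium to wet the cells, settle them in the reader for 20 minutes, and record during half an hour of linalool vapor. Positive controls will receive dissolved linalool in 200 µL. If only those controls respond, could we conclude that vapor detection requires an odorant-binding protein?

Your two conditions differ in how the cells are kept, as well as in how the stimulus reaches them. Whenever access is improved by taking away a living sensor's fluid, the sensor itself may deteriorate. Silence then cannot distinguish a stimulus that never arrived from cells unable to answer.

Your barely wetted cells might dry or experience osmotic stress, while the controls stay comfortably submerged. That would bias the comparison against vapor, and you would attribute the failure to a missing protein. For Sf9 cells and aequorin, this is only a suspicion.

It comes from mammalian cells read with GloSensor, where thinning the medium from 50 to 20 µL in a 96-well plate leaves about a third of the vapor response, despite the shorter path. The cause is uncertain, so your system needs its own test before you conclude anything.

Start at the depth that 50 µL gives there, about 1.6 mm, calculating the volume from your well area. Test vapor at several volumes on either side, each with its own unstimulated wells, in three independent experiments. Alongside, add dissolved linalool at one final concentration at every depth. If that response also fades in shallow wells, suspect the cells or reporter. Then compare vapor with dissolved odorant at a single volume that supports a good response.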